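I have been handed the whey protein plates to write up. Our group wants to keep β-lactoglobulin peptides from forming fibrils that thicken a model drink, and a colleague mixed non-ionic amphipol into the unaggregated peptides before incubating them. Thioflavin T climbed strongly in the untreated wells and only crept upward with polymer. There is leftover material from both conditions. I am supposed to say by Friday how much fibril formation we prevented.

A quick percentage from the fluorescence ratio could credit the polymer with removing fibrils that are still there. The dye has to reach a fibril to report it. With Aβ42, adding this kind of amphipol to monomer can leave fibrils abundant and the signal faint, perhaps because polymer covers the binding grooves. The same amphipol does keep fibrils away when it captures oligomers preassembled in detergent, and the traces hardly differ. Our polymer went in before assembly, so that slow creep worries me.

I need electron micrographs first. I will take treated and untreated material of the same age, adsorb each onto glow-discharged carbon grids for one minute, and stain with 0.75% uranyl formate. A polymer-only grid will show me what its own particles look like. Then I will compare fibril abundance over several fields.

For Friday's number, I will pellet the aggregates and calculate 1 − (supernatant concentration / total concentration).

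I cannot assume that whey peptides behave like Aβ42. Until these checks are done, my summary will say only that fluorescence was reduced.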